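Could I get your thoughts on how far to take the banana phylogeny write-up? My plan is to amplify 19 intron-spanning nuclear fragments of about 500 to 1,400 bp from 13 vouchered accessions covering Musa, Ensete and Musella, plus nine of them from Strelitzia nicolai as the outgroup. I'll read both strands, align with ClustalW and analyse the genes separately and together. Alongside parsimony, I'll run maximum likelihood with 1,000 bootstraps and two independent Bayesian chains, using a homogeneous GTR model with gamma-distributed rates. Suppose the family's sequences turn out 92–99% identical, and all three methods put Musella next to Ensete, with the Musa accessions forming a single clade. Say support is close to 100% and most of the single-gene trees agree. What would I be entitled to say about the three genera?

My first thought is whether a homogeneous GTR model could be misled by differences in base composition, since unrelated lineages that drift towards the same GC content can be drawn together. Nineteen fragments give me roughly 18,000 sites. At 92–99% identity, any two accessions differ at roughly 180 to 1,400 of them, and changes towards and away from GC will largely offset each other. Even a 60:40 imbalance in the most distant pair would shift GC content by only about one or two percentage points.

What would mislead the tree is the same change occurring independently at the same site. If two lineages have each changed at 4% of sites, I would expect roughly ten such matches by chance, or a few dozen allowing for hotspots and bias. An internal branch of just 1% supplies about 180 real shared changes. The sequences are far from saturated, and the bias would also have to recur across most genes, so I don't think composition explains this result.

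I would also consider the root, because Strelitzia is distant and contributes only nine fragments. That is still roughly 8,000 sites before trimming. Its long branch would have to pull the root out of Musa, or out of the Ensete and Musella pair, consistently across genes and methods. That seems unlikely, although I would count only those nine genes as evidence for the rooting.

I would therefore write that the nuclear data strongly support two main lineages among the sampled Musaceae: a monophyletic Musa, and its sister group comprising Ensete and Musella. A few discordant genes are expected from limited signal or incomplete lineage sorting. I would confine the monophyly claim to the sampled species, and leave open whether Musella deserves generic rank or belongs within Ensete, since a sister relationship is compatible with either classification.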